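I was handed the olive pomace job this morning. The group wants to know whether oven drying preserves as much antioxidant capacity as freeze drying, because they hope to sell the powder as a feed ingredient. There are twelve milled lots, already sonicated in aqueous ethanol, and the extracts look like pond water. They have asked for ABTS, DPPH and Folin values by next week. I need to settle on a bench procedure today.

I should run each reaction on the resuspended, murky extract and filter just before reading. My instinct was to clean up the extracts, but sonication may have left reactive compounds on the fines, which I would be throwing away unmeasured. Spinning hard would remove them as well. If the two powders hold on to different shares, I could mistake that for heat damage, and no single correction factor would fix it.

My order will therefore be to mix, pipette, react for the full time, push through 0.22 μm Nylon 66 and read. Filtering may be slow, so I'll space out the starts. Standards and reagent blanks go through the same steps.

ABTS and DPPH measure fading, so dye sticking to nylon would look like antioxidant activity. I'll compare reacted standards with and without filtration. I also want a filtered sample blank without colour reagent, and two dilutions that agree.

Support for this comes from juice and is slim, so I'll try both orders on extracts from each drying treatment to see whether pomace behaves the same way.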